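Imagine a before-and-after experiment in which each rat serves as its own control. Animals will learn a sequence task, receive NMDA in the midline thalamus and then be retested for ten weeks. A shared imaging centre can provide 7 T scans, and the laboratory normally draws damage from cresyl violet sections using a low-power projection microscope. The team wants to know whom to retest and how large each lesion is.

**1. Which step matters most?**

Give screening and sizing to separate measurements. Take a T2-weighted scan one hour after surgery to identify successful infusions, treating a weak or missing signal as a likely miss. After retesting, stain for the neuronal marker NeuN, outline the zone without labelling, and multiply total area by the interval between sampled sections.

**2. Why not use just the scan, or just the usual drawings?**

The scan shows passing oedema that can reach tissue which survives. Its volume is about five times the eventual lesion on average, and the ratio swings widely between rats. The drawings expose failures only after ten weeks of work, and low-power cresyl violet gives approximately half the NeuN figure.

**3. What must happen before any rat is removed?**

Results vary from one laboratory to another, so the team should image a few NMDA and vehicle rats at one and 24 hours, compare the stains blind on adjacent sections, and verify its cutoff in further animals. With that confirmed, it should retest the rats that pass and report their NeuN volumes.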